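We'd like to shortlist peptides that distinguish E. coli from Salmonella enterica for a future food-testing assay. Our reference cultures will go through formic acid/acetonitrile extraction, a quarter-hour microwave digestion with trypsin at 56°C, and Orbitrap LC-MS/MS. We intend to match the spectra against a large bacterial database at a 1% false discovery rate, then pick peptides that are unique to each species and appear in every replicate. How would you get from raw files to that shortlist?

Settle the missed-cleavage setting before picking markers. At the conventional two, peptides retaining more sites silently vanish from your candidate pool because they are never scored. With digests like yours, five typically doubles or triples identifications in MiCId, although species-specific markers may not increase proportionally.

Start at five in your own software, and compare against two, three and four on one file per species, with identical settings otherwise and 1% false discoveries throughout. Process everything at the higher limit if it gains substantially, or at two if not, then apply your uniqueness and replicate filters.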